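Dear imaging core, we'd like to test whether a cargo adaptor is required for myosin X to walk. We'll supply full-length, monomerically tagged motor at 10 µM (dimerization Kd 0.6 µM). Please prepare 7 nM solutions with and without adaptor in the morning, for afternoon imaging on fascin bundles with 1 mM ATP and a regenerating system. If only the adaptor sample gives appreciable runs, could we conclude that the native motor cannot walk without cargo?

Thanks for the request. ATP depletion would be most people's first concern with a quiet chamber, but your regenerating system covers it.

What catches our eye is the interval between diluting a weak complex and observing it. Just after dilution, a solution can still contain the complexes that it had when concentrated. Given time, it loses them, so a negative result may describe the handling more than the molecule.

Your motor would arrive about 84% dimeric and then have hours to slide towards 2%. The adaptor-free control could be still simply because few pairs remain, and an adaptor that merely held chains together would look like an essential switch. You could say that it promotes runs in a long-diluted sample, but not that native dimers need it to walk.

Indeed, full-length myosin X gives plenty of runs without cargo or forced dimerization when it goes directly from concentrated stock into the assay. The probable explanation is slow separation of existing dimers, though their lifetime is unmeasured. Its Kd and its autoinhibition make a blank control look reasonable, but neither justifies expecting one from a fresh sample.

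We suggest adding fresh dilutions, with and without adaptor. We would hold the stock at 10 µM, finish each chamber, dilute to 7 nM and load immediately. We would then film at 5–10 frames per second and report runs per actin length per minute, at matched times after dilution, beside the counts from your morning solutions.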